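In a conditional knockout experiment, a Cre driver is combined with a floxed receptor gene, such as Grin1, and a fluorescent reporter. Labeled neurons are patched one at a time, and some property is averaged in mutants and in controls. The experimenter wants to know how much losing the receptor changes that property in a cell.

Fluorescence requires recombination at the reporter, whereas receptor loss requires disabling both target copies and clearing existing protein. Labeled cells can therefore be a mixture.

Let a fraction f be affected, with mean m + d, while the others retain the control mean m. The pooled mean is f(m + d) + (1 − f)m = m + fd. Simple averaging thus estimates fd instead of d.

The value of f depends on the driver. For Grin1 in neurogliaform cells, it approaches 1 with Nkx2.1-Cre. With Htr3A-Cre it is around one half, with just a quarter fully null, and it does not rise between the first and third weeks. These are rough figures from sparse evidence, so estimate f in a pilot.

Recovering d requires assigning every cell. Divide its isolated NMDA peak at +50 mV by its AMPA peak at −70 mV, and call it affected below the matched control minimum, about 1 in juveniles. Obtaining n such cells takes n/f recordings.

Finally, any network effect adds a shared term c. Subtracting the escapers' mean from that of affected cells in the same slices cancels c and gives d, while escapers minus wild type gives c.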